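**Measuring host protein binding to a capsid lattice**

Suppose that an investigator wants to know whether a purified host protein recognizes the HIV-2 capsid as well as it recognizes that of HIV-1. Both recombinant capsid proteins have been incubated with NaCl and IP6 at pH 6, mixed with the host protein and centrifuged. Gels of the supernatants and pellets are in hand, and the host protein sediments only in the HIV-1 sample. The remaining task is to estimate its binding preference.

No preference can be inferred until both samples contain a lattice. HIV-2 capsid protein generally fails to assemble in NaCl, even at 3 M with IP6, so the host protein probably had nothing to sediment with.

Rebuild the particles with glutamate as the anion, which starts assembly within minutes. Prepare final concentrations of 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6, adding capsid protein last to 200 µM. Hold the pH at 7.0 for cones and tubes, since pH 6 produces mainly spheres. After an hour at 37 °C, verify ordered particles by negative staining.

Next, incubate with the host protein, centrifuge at 16,000 × g for ten minutes and wash in complete assembly buffer. Normalize bound protein to pelleted capsid, after subtracting a capsid-free control. Treat HIV-1 identically, because salt affects binding, and image it too, because glutamate changes its particle shape.

Laboratories have not all seen the same salt dependence, so confirm it by pelleting your own capsid protein from each buffer.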